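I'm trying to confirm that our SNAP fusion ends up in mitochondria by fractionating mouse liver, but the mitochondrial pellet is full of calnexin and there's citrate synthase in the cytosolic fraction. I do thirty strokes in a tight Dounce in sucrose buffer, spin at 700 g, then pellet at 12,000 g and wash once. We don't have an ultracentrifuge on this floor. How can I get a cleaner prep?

You're probably homogenising too hard and pelleting too fast. Citrate synthase is a soluble matrix enzyme, so finding it in the cytosol suggests broken mitochondria, while 12,000 g and one wash leave plenty of ER. You can improve both without an ultracentrifuge.

1. Start with fresh, never frozen, liver and keep everything ice-cold. Rinse out the blood and mince in about 10 ml per gram of 225 mM mannitol, 75 mM sucrose, 10 mM HEPES and 1 mM EGTA, pH 7.4, with protease inhibitors.
2. Use five to ten strokes with the loose pestle, or three or four with a Teflon Potter. Avoid pulling a vacuum on the upstroke.
3. Spin at 700 g for 10 minutes twice, keeping the supernatant and avoiding the fat.
4. Pellet at 7,000 g for 10 minutes, which leaves more microsomes behind.
5. Wash three times, each time removing the pale, fluffy, ER-rich layer above the brown pellet and resuspending with a cut tip.
6. Clear the supernatant from step 4 at 20,000 g for 30 minutes to remove stray mitochondria. It will still contain microsomes.

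To find the right force quickly, sample after 4, 8 and 15 strokes and blot the cleared supernatants for citrate synthase.

Some calnexin will remain because ER is physically tethered to mitochondria. Load equal protein from the homogenate and each fraction, and look for SNAP becoming enriched with citrate synthase as calnexin falls. If you need it cleaner, a Percoll step gradient runs at about 30,000 g in a high-speed centrifuge.

For stronger evidence of import, treat mitochondria prepared without protease inhibitors with 50 µg/ml proteinase K for 20 minutes on ice, with and without 1% Triton, then stop with PMSF. An imported fusion should be protected until you add detergent, while TOM20 is lost in both. If your tag faces the cytosol, use colocalisation with TOM20 in liver sections instead.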